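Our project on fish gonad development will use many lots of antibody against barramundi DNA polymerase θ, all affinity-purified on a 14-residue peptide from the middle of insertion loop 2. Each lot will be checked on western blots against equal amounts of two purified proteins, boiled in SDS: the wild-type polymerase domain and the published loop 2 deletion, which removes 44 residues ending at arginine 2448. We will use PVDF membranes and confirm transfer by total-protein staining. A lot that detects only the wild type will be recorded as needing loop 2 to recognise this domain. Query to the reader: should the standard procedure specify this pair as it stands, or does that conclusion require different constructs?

A deletion can mislead when it changes something besides the feature you meant to test, so work through what else could make the mutant band disappear. The usual worry is folding. Removing 44 residues might disturb a distant part of the protein and destroy an antibody site there. Here, however, both proteins are boiled in SDS, and the antibodies were purified on a short peptide, so recognition should depend on a local stretch of sequence.

The deletion boundary deserves a moment too. Counting back from arginine 2448, it removes residues 2405 to 2448. If that arginine or its neighbours helped grip DNA or support catalysis, losing them would complicate an enzyme assay, since lost activity could not be assigned cleanly to the loop. A western blot requires no polymerase activity. The selecting peptide also comes from the middle of the loop, so a residue at the edge is a very unlikely explanation for lost binding.

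Could the mutant simply be missing from the membrane? Poor expression would matter in cell lysates, but you are loading equal amounts of purified protein. The deletion removes only about 5 kDa from a large domain, which should barely affect transfer to PVDF, and the total-protein stain will show that it arrived. The wild-type lane, meanwhile, shows that the antibody and detection worked.

Last, check how much the record claims. It says that a lot needs loop 2 to recognise this domain, without naming exact contact residues or promising specificity in gonad tissue. A lot containing antibodies that bind elsewhere in the domain would detect both proteins and would correctly not receive that label.

Specify the pair as it stands. I am confident that detecting only the wild type under these conditions supports the recorded conclusion, and no different constructs are needed.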